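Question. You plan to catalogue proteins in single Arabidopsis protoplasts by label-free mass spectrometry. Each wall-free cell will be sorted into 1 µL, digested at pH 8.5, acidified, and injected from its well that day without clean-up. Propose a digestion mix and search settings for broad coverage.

Model answer. Plant cells usually raise worries about lysis, but these have no walls.

More important is that a workflow without purification encourages leaving out protective chemistry. Unprotected reactive groups can then take forms that the analysis doesn't recognise. Here, omitting both reduction and alkylation would probably leave cysteines linked or oxidised, so their peptides would be missed and the catalogue shortened.

I would reduce with dithiothreitol (DTT) and skip only alkylation, since the final acid should preserve the free thiols. A starting mix is fresh 100 mM TEAB with 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. After two hours sealed at 50 °C, I would promptly add 3 µL of 0.5% TFA, keep the plate cold, and search with fixed carbamidomethylation off.

Results differ among laboratories, and a benefit in protoplasts is only a suspicion. I would therefore first compare size-matched cells with and without DTT, keeping it if cysteine peptides increase and total identifications don't fall.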